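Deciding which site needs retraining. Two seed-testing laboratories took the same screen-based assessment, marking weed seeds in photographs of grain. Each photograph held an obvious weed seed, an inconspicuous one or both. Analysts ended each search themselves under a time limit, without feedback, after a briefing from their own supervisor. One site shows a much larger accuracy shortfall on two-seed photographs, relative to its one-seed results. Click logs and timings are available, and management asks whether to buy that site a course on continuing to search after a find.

Hold off on the course until both sites have been measured under a briefing that allows for photographs with no weed seeds. If one supervisor promised at least one, those analysts had reason to persist until their first find. That raises one-seed accuracy with little change in finding both, so the site can appear to have a far worse problem while detecting pairs just as well.

1. Recover what each site was told, including emails and spoken remarks, and check whether the software accepted an unmarked photograph.

2. Recompute each analyst's subsequent search miss score as P(obvious seed found alone) × P(inconspicuous seed found alone) − P(both found). Compare the sites on each term. If they find both equally often and differ only in the product, the gap does not show poorer second-seed detection.

3. Inspect total search times on one-seed photographs, setting timeouts to the limit. Suspect a raised baseline where misses last much longer than hits, seldom end voluntarily and are accompanied by more false marks.

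4. If the briefings differed or promised a seed, reassess with a shared script: "A photograph may show zero, one or two weed seeds. Mark any you find, then submit." Permit submission with no marks, remove other guarantees and add clean-grain photographs so the script is truthful. Pilot it and repeat the timing check, as returning analysts may remember the old promise.

5. Match the materials. Every two-seed photograph should have two variants, each with a different weed seed replaced by grain, shown in separate blocks.

6. Give management the script and the one-seed and two-seed accuracies alongside the scores. The case for the course is stronger if, under common instructions, the site still has the larger shortfall and finds both seeds less often.

Keep a guarantee only if the real work has one, and then use it at both sites and interpret the scores accordingly. Evidence on the size of the wording effect is limited and comes from non-specialists, so do not adjust the old scores by a fixed factor.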